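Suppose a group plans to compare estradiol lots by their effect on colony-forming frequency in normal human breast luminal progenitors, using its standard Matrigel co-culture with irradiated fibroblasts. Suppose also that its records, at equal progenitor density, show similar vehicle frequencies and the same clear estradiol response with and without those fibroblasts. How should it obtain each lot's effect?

Measured response is treated frequency over vehicle frequency: R = E/V. If feeders raise V proportionally more than E, R shrinks. In such breast cultures they can thereby obscure a near doubling, hence the default of dense, feeder-free gels.

Since laboratories' results conflict, check V and R both ways at equal density. Here both match, so nothing is masked.

For supporting evidence, try PGR, GREB1, H19 and ESR1 together (24 hours, optionally day seven), never rejecting cultures for flat PGR and TFF1 alone. Keep the feeders and compute E/V for each lot.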